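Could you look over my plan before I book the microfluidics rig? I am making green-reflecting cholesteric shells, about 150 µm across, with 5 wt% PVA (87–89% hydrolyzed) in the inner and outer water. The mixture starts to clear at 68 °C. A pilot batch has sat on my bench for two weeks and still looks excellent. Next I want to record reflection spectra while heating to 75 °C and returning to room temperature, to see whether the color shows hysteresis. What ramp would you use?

Change the PVA grade before thinking about the ramp. Your grade protects shells that stay cholesteric, and they may survive heating too, but they can burst within seconds of cooling back from the isotropic phase. Two weeks on the bench does not test that step.

Make both aqueous phases with 5 wt% PVA that is 99+% hydrolyzed (85–124 kg/mol), dissolved at 90–95 °C. Although less surface-active, it keeps shells intact through the return. It also holds tangential anchoring up to clearing, whereas your present grade lets anchoring change about 1.5 K earlier, which would complicate the spectra.

The survival evidence is qualitative and limited to one family of short-pitch mixtures, so run a small sample through the whole program. Approach 68 °C at about 0.3 K/min, start filming before cooling, and count intact shells before and after.

Finally, expect survivors to return with an irregular fan texture that reorganizes very slowly. Its randomly oriented helices could be mistaken for color hysteresis, so keep some annealed, uncleared shells as your reference.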